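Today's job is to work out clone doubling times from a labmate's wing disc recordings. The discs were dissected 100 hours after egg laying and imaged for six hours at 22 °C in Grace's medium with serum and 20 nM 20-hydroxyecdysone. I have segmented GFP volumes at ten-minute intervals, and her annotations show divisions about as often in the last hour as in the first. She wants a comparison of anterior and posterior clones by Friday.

Before calculating, I should ask whether the medium suits the tissue. The case that would worry me is a long culture of young discs, around 72 hours old, which can stop growing while still looking intact. There I would try about 8.3 ng/ml adenosine deaminase to clear extracellular adenosine before blaming insulin or the disc itself.

These discs were 100 hours old, so they are the older tissue this medium was developed for, and they can grow without the enzyme. The steady divisions agree with that. I have no reason to change the recipe or ask for new recordings.

I'll average three consecutive frames to get each hourly volume, compute g = ln(V₂/V₁)/(t₂ − t₁), and plot the hourly values as usual. Then I'll average the rates within each compartment of each disc and convert them to doubling times with ln(2)/g. Clones in one disc share their conditions, so the anterior and posterior values will be paired by disc. The figure legend will give the age and state that these are explant rates at 22 °C.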